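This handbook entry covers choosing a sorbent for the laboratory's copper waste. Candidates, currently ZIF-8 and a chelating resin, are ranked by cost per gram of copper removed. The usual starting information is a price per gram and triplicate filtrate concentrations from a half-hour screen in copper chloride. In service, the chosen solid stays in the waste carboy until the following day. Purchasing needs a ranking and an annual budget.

Base the costing on the copper that each solid still holds after its uptake has settled.

1. Retest each candidate at the intended dose and pH. ZIF-8 can transform in solution and surrender some captured copper, so even a precise screen with excess solid may flatter it.
2. Collect replicate samples at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, and again at 6 and 24 hours. Remove the solid straight away, since it otherwise keeps reacting.
3. Work out q = (C₀ − Cₜ)V/m, where C₀ − Cₜ is the concentration decrease, V is volume and m is the mass originally added. Do not budget on C₀V/m, which assumes complete removal.
4. Chart dissolved copper over time. An upturn exceeding replicate variation reveals release that a fitted line could hide.
5. Use the uptake at which several successive late samples agree, and mark any peak as transient. This choice affects the budget most. ZIF-8 can level off 20–25% below its half-hour uptake, raising its cost per gram of copper by a quarter to a third. A strongly binding resin may lose nothing, so a close ranking could reverse.
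6. Avoid pseudo-second-order extrapolation wherever uptake decreases, because that model permits only an increase. Treat curvature in t/q against t as a warning.
7. Run diffraction before and after contact, then weigh and digest the spent ZIF-8 to balance copper and zinc. This checks the uptake and shows whether a different phase now holds the metal.
8. Divide price per gram by plateau uptake, expressed in grams of copper per gram of sorbent. Rank on this figure, and multiply it by the grams of copper to be removed annually. Admit published capacities only at comparable times and metal-to-sorbent ratios, since both affect uptake.

Not every laboratory sees the rebound. Check for it in your own waste, and again whenever the dose, pH, salt or sorbent changes.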